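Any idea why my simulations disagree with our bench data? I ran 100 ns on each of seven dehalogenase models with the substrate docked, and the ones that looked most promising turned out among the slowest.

My best bet is that the simulations ranked how well the substrate stays bound, while your assay measures turnover. Classical MD cannot describe bond breaking, and a very stable pose can be unproductive. Assuming you ranked by RMSD, contacts or binding energy, I would check these in order:

- The metric may miss reactive geometry. For a hydrolytic enzyme with an aspartate nucleophile, count frames with the attacking oxygen within about 3.2 angstroms of the carbon and an oxygen-carbon-halogen angle above about 160 degrees. Require the halide stabilizing contacts too.

- The setup may be wrong. Check catalytic protonation states, substrate charge and enantiomer, and active site waters. Overlay each model on a ligand bound homolog, since a misplaced side chain or open cap can spoil docking.

- Sampling may be too thin. One 100 ns run often reflects its starting pose, so run three to five independent replicates and see whether differences between enzymes exceed the scatter.

- A later step may limit the rate. Intermediate hydrolysis or product release is limiting in several dehalogenases. A burst of halide followed by slower turnover points to this, in which case you should model the intermediate or product complex.

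- The bench ranking may reflect enzyme quality. Compare initial rates at saturating substrate using purified protein, and check stability at the assay temperature, since a partly inactive preparation looks slow.

Start by reanalyzing your existing trajectories for reactive geometry, which needs no new simulation. Fix the criteria beforehand, because with seven enzymes it is easy to find a metric that fits by chance. Then concentrate any further work on the fastest and slowest enzymes, moving to QM/MM barriers if geometry does not separate them.

Also look at the spread of your rates. A tenfold difference is only about 1.4 kcal/mol at room temperature, within typical QM/MM error. If all seven fall in that range, choose among them from the bench data.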